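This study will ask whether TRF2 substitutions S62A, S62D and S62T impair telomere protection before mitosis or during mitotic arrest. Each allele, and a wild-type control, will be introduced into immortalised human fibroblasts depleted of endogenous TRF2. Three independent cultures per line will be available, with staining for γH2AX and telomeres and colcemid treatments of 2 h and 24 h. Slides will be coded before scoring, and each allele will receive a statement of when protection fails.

A focus on a fixed metaphase spread carries no record of when it arose. In these fibroblasts, S62A and S62D permit foci after 2 h of arrest although they protect interphase telomeres, so we will not use that count as an interphase baseline. S62T will be assessed without assuming that it behaves like them.

The interphase outcome will be telomeric γH2AX foci per untreated nucleus. The metaphase outcomes will be foci per spread after 2 h and after 24 h in 100 ng/mL colcemid. Both will be reported, since a difference alone removes any mitotic damage already present at the first time.

Each mutant will be contrasted with wild-type rescue within an assay, because telomeres are resolved differently in nuclei and spreads. Depleted, unrescued cells will serve as the damage control. Undepleted cells will demonstrate the usual increase by 24 h, which wild-type overexpression suppresses.

An excess confined to spreads will be recorded as loss of protection at metaphase. We will declare an interphase defect only on an excess in nuclei.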